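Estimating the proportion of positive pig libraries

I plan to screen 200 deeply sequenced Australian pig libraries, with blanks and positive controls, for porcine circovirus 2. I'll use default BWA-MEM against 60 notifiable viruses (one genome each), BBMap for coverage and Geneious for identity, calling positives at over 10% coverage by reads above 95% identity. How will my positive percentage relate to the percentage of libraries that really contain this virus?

The scale of the threshold comes first. The PCV2 genome is about 1,770 bases long, so 10% coverage means about 177 bases, or two largely non-overlapping 150-base reads. In a library of 50 million reads, a viral fraction of one in ten million gives roughly five reads, usually enough. Only trace amounts should be missed through sampling.

A single reference could lose divergent strains, because PCV2 genotypes can differ by around 5% or more overall. However, that variation is concentrated in the capsid gene. The replicase gene occupies over half the genome and is typically about 97% identical or better, providing several times the required coverage. Conversely, related circoviruses absent from the panel might map to PCV2. PCV1 is only roughly 85% identical even in the replicase, giving about 22 mismatches per read where seven are allowed, and PCV3 is far more distant. Short conserved matches are unlikely to total 177 bases, provided identity is assessed over substantially full-length reads.

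The low threshold also makes read misassignment relevant. A library with a million PCV2 reads, leaking at roughly 0.1%, would scatter a thousand reads across its pool, enough to make many neighbours positive. With unique dual indexes, leakage is orders of magnitude lower. Trouble therefore requires both a very rich source and appreciable leakage, and blanks sequenced in the same pools should reveal it.

With clean blanks and successful positive controls, the positive percentage should closely approximate the percentage of libraries containing PCV2, falling slightly short where only trace amounts are present. Neither strain divergence nor related species should shift it much. If blanks contain PCV2 reads, weak calls in those pools need confirmation before being counted. The resulting figure describes viral sequence in these libraries, and does not measure disease or prevalence across Australian pigs.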